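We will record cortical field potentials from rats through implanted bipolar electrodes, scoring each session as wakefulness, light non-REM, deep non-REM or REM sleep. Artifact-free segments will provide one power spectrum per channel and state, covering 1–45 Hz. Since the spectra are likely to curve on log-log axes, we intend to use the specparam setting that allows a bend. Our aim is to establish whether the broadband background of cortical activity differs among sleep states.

The main comparison will use knee frequency, the position of the bend, with the knee-model and straight-line exponents reported beside it. In human intracranial recordings from focal epilepsy, the knee-model exponent barely differs among sleep stages, although the knee is clearly lowest in deep sleep. Testing that exponent alone can therefore miss a stage difference. A straight line, meanwhile, steepens when the bend moves down, even if the underlying exponent stays constant. The pattern is not established in rats, so we will check it as follows.

1. We will compute Welch spectra using 15-second Hamming windows with 50% overlap.

2. We will fit log10 P(f) = b − log10(k + f^χ), where b is the offset and χ the exponent, and repeat with k set to zero for the fixed, straight-line model. Both fits will allow up to eight peaks, 1–12 Hz wide, with minimum height 0 and threshold 2.

3. Each knee fit will be converted to a frequency, k^(1/χ).

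4. Within each state, we will compare models by BIC = N·ln(MSE) + p·ln(N). N is the number of frequency bins, MSE is mean squared error, and p is three per peak plus two for the fixed model or three for the knee model. The lower value wins, with gaps under 2 counted as weak evidence.

5. We will fit separate lines well below and well above each knee.

Where the fixed model wins, we will use its exponent. Otherwise, we will report a knee shift if the spectra have low-frequency plateaus and their upper slopes match across sleep states. If either condition fails, we will give both slopes and treat the knee as descriptive. A knee leaving too little range on either side will also be descriptive. The final table will list, for each state, the preferred model, knee frequency and both exponents.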